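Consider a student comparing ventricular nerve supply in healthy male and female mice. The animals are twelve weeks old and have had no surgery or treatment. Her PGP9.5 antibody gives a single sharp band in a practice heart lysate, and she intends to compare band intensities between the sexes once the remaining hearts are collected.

Measure nerve fibers in sections, reserving the tissue before any is homogenized. Even in healthy mice, cardiomyocytes contribute roughly three quarters of ventricular PGP9.5 (UCHL1), so the cleanest band chiefly reports muscle. This proportion is tentative, and cell-specific knockout tissue can test it. Label matched sections for PGP9.5, troponin T and an independent nerve marker such as tyrosine hydroxylase. Threshold against muscle staining in each sex, retaining only fibers outside myocytes. Compare fiber area per myocardial area, using one mean per heart, and report myocyte size alongside it.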